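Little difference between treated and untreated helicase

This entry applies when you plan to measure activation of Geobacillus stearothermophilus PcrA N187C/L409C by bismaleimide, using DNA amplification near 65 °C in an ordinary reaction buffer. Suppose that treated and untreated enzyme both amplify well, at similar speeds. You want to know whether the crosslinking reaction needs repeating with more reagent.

Examine the control first. Its two engineered cysteines can lock the helicase in the active state by spontaneously forming a disulfide. Ordinary buffer is no safeguard, since the untreated mutant supports amplification in 10 mM dithiothreitol (DTT) and needs over roughly 50 mM to be inhibited. Similar speeds therefore do not show that crosslinking failed, and extra reagent cannot correct an already active control.

To reset the baseline, take untreated and crosslinked aliquots from the same purification. The crosslinked one should receive bismaleimide immediately after reduction and removal of the reductant. Match them at a limiting enzyme concentration, and test each with fresh DTT at 0, 10, 50 and 100 mM.

Expect high DTT to sever the disulfide and inhibit the untreated aliquot, leaving the crosslinked aliquot mostly unaffected. Where no concentration tells them apart, try a single-cysteine variant as the unlocked control.

Otherwise, adopt the concentration that best inhibits the untreated aliquot alone. Maintain it in both assays, because the bond can reform, and judge activation there before repeating the chemistry.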